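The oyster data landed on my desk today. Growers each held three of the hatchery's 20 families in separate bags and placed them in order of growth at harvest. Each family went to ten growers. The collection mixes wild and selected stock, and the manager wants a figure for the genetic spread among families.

Ten replicates worries me with such mixed stock. If the family SD is around double the residual SD or more, the fastest families will hardly ever lose and the slowest will hardly ever win. Their estimates will be so uncertain that a weighted analysis nearly ignores them. I would be measuring mostly the middle families, and my SD would probably be too small.

I will obtain family scores from a Thurstonian model, fixing error variance at one and one family at zero. From the score covariances I will derive quasi-variances, which give each family its own uncertainty. Their reciprocals become the weights in a REML fit with family as a random effect.

Before quoting anything, I will graph quasi-variance against score and list families that always came first or last. If the extremes blow up, all families stay in and the manager gets only their order. I would then request more bags, since about 30 per family generally serve below a ratio of two, while higher ratios can demand over 100. That guidance comes from simulated crop trials, so I will simulate our allocation with wider spreads than I estimate.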